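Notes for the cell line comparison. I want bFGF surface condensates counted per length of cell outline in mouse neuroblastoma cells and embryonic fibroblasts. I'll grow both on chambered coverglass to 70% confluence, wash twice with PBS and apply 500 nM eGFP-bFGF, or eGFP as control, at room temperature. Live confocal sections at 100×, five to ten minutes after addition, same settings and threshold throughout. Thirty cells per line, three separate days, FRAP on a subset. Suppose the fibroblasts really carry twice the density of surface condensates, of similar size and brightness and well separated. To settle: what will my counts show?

The obvious expectation is about twice as many spots per length of outline on the fibroblasts. A confocal section samples a thin strip of membrane, so counts per length scale with density per area. Condensates of similar size and brightness are equally likely to fall in the section and pass the threshold, and good separation means that they won't merge on the more crowded cells.

Uptake could undo this. An endosome within roughly 200–300 nm of the membrane would look like a surface spot, and cells do internalise bFGF. To distort a twofold difference much, though, such endosomes would have to make up a sizeable share of the scored spots, and a different share in each line. Endocytosis is much slower at room temperature than at 37 °C, and five to ten minutes allows little to accumulate. Meanwhile, 500 nM protein loads the abundant surface heparan sulphate quickly, so the surface pool should dominate. Any vesicles that travel deeper leave the outline and aren't scored. The planned FRAP also bears on this, since surface condensates can recover by exchange with surrounding protein, whereas sealed vesicles cannot. Uptake is too small here to change the comparison.

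The straightforward reading holds. The eGFP control should show essentially no surface spots, and with thirty cells per line across three days, the fibroblasts should give about twice the neuroblastoma count per length of outline, with ordinary scatter between cells and days.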